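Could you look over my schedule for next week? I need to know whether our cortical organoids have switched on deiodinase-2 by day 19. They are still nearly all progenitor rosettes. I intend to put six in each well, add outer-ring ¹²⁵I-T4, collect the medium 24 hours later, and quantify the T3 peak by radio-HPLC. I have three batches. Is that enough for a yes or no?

An empty T3 peak would lead you to answer no when the enzyme may be quite active. At this stage, new T3 can fail to reach the medium. Progenitors may hold on to it, or deiodinase-3 may degrade it, though neither explanation is established. Extra batches cannot fix that, so spend your three on sonicates.

1. Sonicate washed day-19 pools on ice in 0.1 M phosphate with 1 mM EDTA and 0.25 M sucrose. Set some aside to measure protein, and add 20 mM dithiothreitol to the rest.
2. Mix 50–100 µg protein with 100,000 cpm freshly purified tracer and 1 nM T4 in 200 µL. Include 10 nM unlabeled T3 to shield your product from deiodinase-3.
3. Pilot 1–3 hours at 37°C beside tissue-free blanks, staying linear and below 20% consumption.
4. Extract everything with two volumes of cold methanol, spin, dilute with 20 mM ammonium acetate, and inject.

Answer yes if labeled T3 exceeds the blank, falls with 100 nM unlabeled T4, and largely withstands 1 mM propylthiouracil.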